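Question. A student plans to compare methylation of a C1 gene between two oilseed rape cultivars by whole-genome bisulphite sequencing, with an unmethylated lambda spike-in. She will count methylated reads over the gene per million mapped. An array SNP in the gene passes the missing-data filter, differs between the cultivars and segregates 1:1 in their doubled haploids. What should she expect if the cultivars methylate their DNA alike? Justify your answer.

Model answer. Incomplete conversion, the customary concern, is monitored by the lambda DNA. However, her count depends on how much target exists, and the only evidence for that is a genotype from a genome with two related chromosome sets. An assay can mistake the remaining member of a pair for a variant of the missing one, probably through cross-hybridisation, while filtering hides the assays that failed outright.

Similar counts are therefore expected only if both cultivars possess the C1 segment. If one has replaced it with A sequence, the SNP could look just the same, but few reads of any kind would map to the gene. She would mistake absent DNA for unmethylated DNA.

A marker with distinct parental calls and a 1:1 ratio can sit inside such a loss, so she should verify the copies before making libraries. She should inspect the unfiltered markers in chromosome order for a cluster of no-calls in one cultivar and the same half of the progeny. A few good calls within it would not refute a loss. She should also Sanger sequence untreated DNA amplified with primers that recognise both homoeologues and bracket diagnostic bases. A-only peaks suggest that C is missing, whereas double peaks in both cultivars justify comparing its methylation.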